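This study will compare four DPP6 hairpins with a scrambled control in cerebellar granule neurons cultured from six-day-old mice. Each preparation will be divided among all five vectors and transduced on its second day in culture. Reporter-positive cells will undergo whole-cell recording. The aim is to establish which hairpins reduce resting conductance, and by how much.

The primary analysis will include only cells recorded 14–18 days after plating. At days 8–10 these neurons are still developing electrically, and a working hairpin can look inactive. Same-day controls cannot reveal an effect that has not yet emerged. Any shortfall in cells will therefore be met with additional preparations.

Because this timing has only qualitative support, a pilot of scrambled and knockdown cells near days 10, 14 and 18 will check the window before it is locked. Maturity will require vigorous repetitive firing in controls without sodium channel blockers, and no continuing trend in resting potential or input resistance.

Vectors will be interleaved on each recording day. The outcome will be G = ΔI/ΔV from small steps around rest, expressed as a difference from scrambled cells within each preparation. Capacitance, resting potential and threshold current will also be reported. Hairpins clustered at the lowest conductance will be treated as tied. Specificity will be assessed by loss of zinc sensitivity and by rescue with hairpin-resistant DPP6.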